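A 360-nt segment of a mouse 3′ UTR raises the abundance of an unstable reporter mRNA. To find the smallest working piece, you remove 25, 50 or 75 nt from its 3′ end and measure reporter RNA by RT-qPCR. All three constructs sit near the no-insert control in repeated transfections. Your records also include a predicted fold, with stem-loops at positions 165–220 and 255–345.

**Question 1. Do the three failures establish that the 3′ end is required?**

No. The constructs end at 335, 310 and 285, so each leaves part of the last stem-loop. That remnant could mispair with the core even if the intact stem-loop contributes nothing. Neighboring cuts can share this defect, and repeating the transfections only reproduces it.

**Question 2. What should you build next?**

Remove the entire stem-loop, with endpoints at about 250, 243 and 236. Also remove the next domain by ending near 160. For each, calculate retained activity as (construct − no insert)/(full length − no insert), and choose a cutoff from the scatter of the controls. How often deeper cuts restore activity is unknown, so these constructs are how you find out for your element.

**Question 3. How would you set the boundary from those results?**

Use the shortest reproducibly active construct, even though longer ones failed. If the three clustered cuts work while the cut at 160 and deeper ones fail, the provisional boundary is 236. Stopping early would have kept over 120 unnecessary nucleotides. Such recovery would show dispensability in this reporter without proving misfolding. If nothing recovers, the conventional boundary between 335 and 360 stands.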